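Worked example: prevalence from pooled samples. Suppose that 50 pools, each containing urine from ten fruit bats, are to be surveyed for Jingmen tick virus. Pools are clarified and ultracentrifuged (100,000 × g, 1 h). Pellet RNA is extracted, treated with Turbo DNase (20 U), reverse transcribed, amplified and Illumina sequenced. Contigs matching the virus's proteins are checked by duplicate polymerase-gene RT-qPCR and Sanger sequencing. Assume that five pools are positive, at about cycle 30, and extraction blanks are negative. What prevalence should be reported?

Report that an estimated 1.0% of bats had detectable viral RNA in their urine, with a 95% confidence interval of roughly 0.3% to 2.4%, based on five positive pools out of 50.

A pool is negative only when all ten contributors are negative. If individual prevalence is p, then (1 − p)^10 = 45/50, so p = 1 − 0.9^0.1, or about 0.0105. Applying the same conversion to the exact binomial limits for pool positivity, about 3.3% and 21.8%, gives the interval. This assumes that bats were pooled independently and that one positive contribution remains detectable.

Could virus-like sequences integrated in bat or tick DNA account for the positives? Such DNA would have to persist through clarification, which removes cells, and then a generous DNase treatment. A signal at cycle 30 typically represents roughly hundreds of copies per reaction, far more than plausible residual genomic DNA from urine would supply. With sequence confirmation and clean blanks, all five pools should be counted, corresponding to about one bat in a hundred.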